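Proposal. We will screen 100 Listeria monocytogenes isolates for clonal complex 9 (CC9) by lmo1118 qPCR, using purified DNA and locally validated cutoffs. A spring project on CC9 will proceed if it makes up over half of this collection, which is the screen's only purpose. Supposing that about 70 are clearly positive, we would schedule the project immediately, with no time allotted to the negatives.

Review. This counts a varied group through one identifying feature, and such counts fall short when some members lack it. Endotoxin tests, for instance, miss contamination by mycoplasma, which make none of the lipopolysaccharide being detected. The shortfall could well occur here, since lmo1118 can be absent from near-identical members of a CC9 clone. In strain tracing, that makes it unsafe to exclude an isolate without assigning it elsewhere.

Your decision, however, needs only a lower bound. With 70 clear positives, any CC9 among the other 30 would merely enlarge an existing majority. Further typing could not change the answer. Report at least 70%, and schedule the project as proposed.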